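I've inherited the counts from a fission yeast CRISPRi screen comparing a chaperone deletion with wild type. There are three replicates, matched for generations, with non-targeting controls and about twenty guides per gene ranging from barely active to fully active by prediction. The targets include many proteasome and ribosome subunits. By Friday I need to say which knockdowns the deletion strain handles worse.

Above all, I need to compare fitted fitness at zero predicted strength as well as the area between curves. Those subunits may tolerate so little repression that both strains bottom out with most guides. Any added vulnerability would show only with the feeblest guides, and area would average it away.

I'll fit sigmoids to control-normalized log2 fold changes against strength, scaled 0 to 1, leaving intercepts free, permitting negative midpoints and keeping flat, depleted genes. For every gene I'll take deletion minus wild type twice, once at zero and once averaged over strengths. Negative means the deletion suffers more.

A paired bootstrap over guides and replicates gives me 95% intervals. Either one excluding zero earns a place on the candidate list, with false discovery correction across both sets. I'll hand over the union, labeled by score and direction.

One mispredicted guide could drag an intercept, so I want several weak guides agreeing at measurable counts. If those also bottom out in both strains, I'll mark the gene unresolved.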